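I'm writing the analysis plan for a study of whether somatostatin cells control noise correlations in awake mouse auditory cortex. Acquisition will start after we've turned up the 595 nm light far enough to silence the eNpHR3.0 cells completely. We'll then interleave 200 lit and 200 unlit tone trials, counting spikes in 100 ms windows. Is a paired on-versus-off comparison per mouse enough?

All your data, controls included, come after a maximal intervention. Whenever a treatment can do lasting harm to the system being measured, that harm can turn up in the statistics looking like biological structure. In yeast, sorbitol combined with mating pheromone kills many cells by an unknown mechanism, and the dead ones resemble a subpopulation with its own signalling response.

For you, the casualty could be the normal cortical state. Strong loss of inhibition can abolish tone responses and make activity irreversibly bursty. I'd suspect that shared bursts would then dominate correlations in both conditions, obscuring what somatostatin cells normally do. Pairing can't reveal a change common to both halves of the pair. This hazard is unquantified and findings differ across labs, so you need data that can test for it.

Start acquisition before any light, including reference tones. Instead of seeking complete silence, give short pulses without sound, beginning dim, and fix the intensity at the first clear rise in spontaneous population firing. Accept 100 × (on − off)/off of 25–100. Then add a comparison of light-off rate, burstiness and evoked responses at three times: before calibration, after it and at the end. If those are stable, use your paired test. If they shift persistently, that mouse says little about normal correlations.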